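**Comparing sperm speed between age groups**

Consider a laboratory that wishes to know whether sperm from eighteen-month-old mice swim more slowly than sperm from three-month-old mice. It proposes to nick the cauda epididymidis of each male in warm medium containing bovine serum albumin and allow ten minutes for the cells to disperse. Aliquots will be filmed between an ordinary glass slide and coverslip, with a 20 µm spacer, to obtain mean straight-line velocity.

Match the recording conditions across ages, since temperature, chamber depth and time since collection all affect measured speed. Hold the stage at 37 °C, use the same spacer throughout, and film each sample at a fixed interval after dissection. Dilute enough to separate individual tracks, keep the analysis settings constant, and compare the groups using one mean per animal. Record the proportion of attached cells as part of the routine description.

The choice of slide follows from the source of the cells. Ejaculated mouse sperm freshly recovered from the uterus mostly become fastened to glass by their heads, even with albumin in the medium, and including them depresses straight-line velocity. For such samples, one starts with agarose-coated glass and verifies that few cells remain fastened. Here every sample is epididymal, and in albumin-containing medium few of these sperm attach. Their tracks therefore reflect swimming, and an overnight coating step would add work for little gain.

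The laboratory should proceed with its ordinary slides and coverslips for both age groups.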